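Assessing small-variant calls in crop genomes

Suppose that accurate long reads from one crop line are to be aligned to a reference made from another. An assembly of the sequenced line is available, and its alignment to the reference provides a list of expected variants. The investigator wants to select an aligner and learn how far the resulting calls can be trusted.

The usual approach is to score only confident regions, but this controls where calls are counted and leaves open where reads come from. In maize, reads from sequence without a one-to-one reference counterpart map into those regions, and SNV precision can drop below half. Choosing a repeat-aware aligner is no shortcut. Winnowmap2 performs like minimap2 in diploid humans, yet yields lower small-variant F1 across several plants taken together, although truth sets built with minimap2 could favor that aligner.

Start with minimap2 and test the effect of read origin. Simulate HiFi reads from the line's assembly at about 10-fold and 30-fold coverage. Form a second set from reads with over half their bases originating in one-to-one regions. Map both sets genome-wide, call variants identically, and calculate precision on one chromosome as true calls divided by all calls.

Precision that remains poor directs attention to the truth set, dosage errors and indel artifacts. Precision that recovers implicates mismapping, and the next step is to try stricter masking or a closer reference and see whether the benchmark improves.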